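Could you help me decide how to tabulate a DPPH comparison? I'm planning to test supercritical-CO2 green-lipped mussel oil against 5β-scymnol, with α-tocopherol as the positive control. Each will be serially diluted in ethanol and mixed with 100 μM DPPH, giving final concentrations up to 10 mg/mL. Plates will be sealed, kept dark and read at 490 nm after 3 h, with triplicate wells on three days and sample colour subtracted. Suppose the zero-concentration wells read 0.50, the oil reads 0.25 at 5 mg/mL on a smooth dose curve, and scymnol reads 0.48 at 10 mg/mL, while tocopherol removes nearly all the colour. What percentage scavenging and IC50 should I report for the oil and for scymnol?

Let's imagine our numbers proved wrong even though tocopherol worked. One hidden cause could be the oil's colour, because its carotenoids absorb at 490 nm and might bleach with DPPH while staying intact in the colour blank. We would then oversubtract. But explaining the result would take a pigment loss approaching 0.25 absorbance units with hardly any DPPH consumed, although reaction with DPPH is what would bleach it. A modest bias is more plausible than a false effect.

We might also worry that reduced DPPH retains some absorbance, so half the signal isn't exactly half the radical. Tocopherol removes nearly all the colour, so that floor is too small to matter much.

We can therefore use scavenging = 100 × (control − corrected sample)/control. For the oil, we tabulate 50% at 5 mg/mL and an IC50 of about 5 mg/mL, taking its uncertainty from the three daily curves. For scymnol, we tabulate 4% at 10 mg/mL, which is little or no activity, and an IC50 of >10 mg/mL (not reached), without extrapolating. We footnote the conditions as 100 µM DPPH in ethanol, read at 490 nm after 3 hours.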